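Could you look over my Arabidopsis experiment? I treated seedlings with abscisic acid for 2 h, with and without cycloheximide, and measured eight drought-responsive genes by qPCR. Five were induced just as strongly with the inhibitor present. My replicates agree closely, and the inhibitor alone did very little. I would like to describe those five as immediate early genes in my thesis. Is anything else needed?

You need an earlier harvest. A transcript can lose much of its induction at 1 h and catch up by 2 h, probably because cycloheximide also triggers stress signalling and stops feedback repressors being made. Close replicates and a quiet inhibitor control cannot reveal that history. For now, write "cycloheximide-resistant at 2 h, class unresolved."

First, harvest hormone-treated seedlings at 0.5, 1, 2 and 4 h to see when each gene starts rising. At that time and afterwards, collect vehicle (U), hormone (S), inhibitor (C) and hormone plus inhibitor (B) samples, keeping inhibitor exposures equal.

Convert your Ct values to linear expression. Wherever induction is significant, work out the fraction lost, 1 − (B − U)/(S − U). Also try 1 − (B − C)/(S − U), and mark genes whose class changes.

Keep the immediate early label for losses that stay under 20% from onset. An early loss of 20–80% means probable second phase, whatever happens later. Over 80%, with no inhibitor-only effect, means clear second phase.

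These are working cutoffs, and the evidence comes from heart cells, so graph all four treatments to see whether your seedlings show recovery.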